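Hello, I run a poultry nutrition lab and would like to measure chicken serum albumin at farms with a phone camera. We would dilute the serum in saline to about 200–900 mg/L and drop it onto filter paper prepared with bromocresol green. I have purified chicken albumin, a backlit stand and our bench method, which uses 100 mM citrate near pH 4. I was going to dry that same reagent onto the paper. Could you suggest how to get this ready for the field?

Raise the pH to 5 before anything else, using 2.5 mM dye in 10 mM citrate. Your bench pH keeps the blank yellow, but on paper it can give only a third to a half of the attainable slope. Nobody is certain why, although the wetted spot need not share the stock buffer's pH.

Next, prepare papers at pH 4, 5 and 6 and run triplicate standards on the same day. Measure the red channel at 15 minutes. Compare slope, linear range and detection limit, which is 3.3 times the intercept's standard deviation divided by the absolute slope. A greenish blank is acceptable. Be wary of pH 6, which may be steeper yet too narrow in range.

Then try a few citrate strengths. Expect some flattening by 50 mM and possible curvature at your present 100 mM. Revisit pH if you change strength greatly.

Lastly, compare standards in saline and diluted serum, and check spike recovery, because sample buffering can inflate readings. These starting values have limited support and come from bovine albumin, so your chicken calibrations should decide.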